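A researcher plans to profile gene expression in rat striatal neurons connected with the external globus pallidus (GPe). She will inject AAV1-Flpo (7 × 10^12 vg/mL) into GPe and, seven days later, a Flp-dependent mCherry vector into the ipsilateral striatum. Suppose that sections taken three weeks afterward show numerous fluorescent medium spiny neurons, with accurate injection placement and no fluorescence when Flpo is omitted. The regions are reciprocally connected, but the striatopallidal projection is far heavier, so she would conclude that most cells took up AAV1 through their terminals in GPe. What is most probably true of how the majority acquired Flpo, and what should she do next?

What does a red cell prove? It shows that the cell received both Flpo and the reporter. Omitting Flpo excludes reporter leak. Accurate placement makes direct spill a less likely source for most cells. Neither control reveals the direction of travel.

Which routes remain? AAV1 can enter terminals and move retrogradely. It can also move anterogradely into postsynaptic cells, including across inhibitory synapses. Is the dose too low for that? Transfer favors high titers, but this one is near the usual range, and a little recombinase is enough.

Does the heavier projection settle it? Only if both routes work with similar efficiency per connection. Nothing here establishes that. Retrograde AAV uptake depends strongly on capsid and cell type. Even AAV2-retro labels some substantial projections poorly. Medium spiny terminals could therefore be plentiful and still deliver little AAV1 to their nuclei.

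Is the return route too sparse to explain numerous cells? I don't think so. Pallidal cell bodies sit in the full injected dose. Arkypallidal neurons have enormous striatal arbors, and each contacts many spiny neurons. A modest number of loaded cells could seed widespread labeling.

What would separate the routes? Terminal uptake should favor D2 cells, whose main arbor lies in GPe. D1 cells send collaterals there, so their mere presence proves little. Pallidal transfer should give a more even mixture and also reach interneurons, which do not project to GPe.

I lean toward most cells having acquired Flpo by anterograde transsynaptic transfer from GPe, though results on this differ between labs. My confidence in that is modest, but I am sure her controls cannot establish retrograde uptake. Before profiling, she should type the mCherry cells for Drd1, Drd2 and interneuron markers, and compare them with cells labeled from GPe by cholera toxin B subunit. A weaker D2 bias together with labeled interneurons would support treating them as recipients of pallidal input.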